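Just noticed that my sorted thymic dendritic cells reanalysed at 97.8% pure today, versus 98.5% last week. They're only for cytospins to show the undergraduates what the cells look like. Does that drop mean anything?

No, a difference of 0.7 percentage points is ordinary variation between sorts. If you reanalysed around a thousand events, counting noise alone could account for it, and a little debris or a few cells drifting outside the gate would do the same. Both purities are excellent for thymic dendritic cells, and the students will see about two stray cells per hundred either way.

Go ahead and make the cytospins while the cells are fresh. Spin a few spare slides if you have enough, since stained and coverslipped ones will keep for next year's class.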